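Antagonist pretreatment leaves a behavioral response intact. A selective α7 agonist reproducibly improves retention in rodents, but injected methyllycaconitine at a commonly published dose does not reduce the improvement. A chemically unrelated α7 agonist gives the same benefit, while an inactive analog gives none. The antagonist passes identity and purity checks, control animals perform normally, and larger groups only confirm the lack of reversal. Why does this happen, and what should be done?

The likeliest explanation is that too little methyllycaconitine (MLA) reaches brain receptors, so the failed reversal is inconclusive. Two unrelated agonists and an inactive analog argue for α7, whereas a published dose and a pure compound do not establish central blockade.

There are three causes to consider, in this order:

- MLA crosses the blood-brain barrier poorly and may leave most receptors free, while some agonists need only a small fraction. Intracerebroventricular or local infusion bypasses this. Simply raising the systemic dose risks blocking other nicotinic subtypes, including muscle receptors.
- The timing is wrong. MLA clears quickly, so the agonist may outlast it and act during consolidation. Match antagonist coverage to agonist exposure, with a second dose if needed.
- The agonists share another target. Check 5-HT3 in particular, since many α7 agonists also block it.

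Systemic MLA does work in some labs, so check brain α7 occupancy by ex vivo radioligand binding in satellite animals at training and one to two hours later. Keep incubations short and cold, since dissociation causes underestimates. Low occupancy throughout suggests poor entry, while an early fall points to timing.

Then repeat with central MLA or NS-6740, which enters the brain well and desensitizes α7 with minimal channel opening. In mice, try NS-6740 at 10 mg/kg subcutaneously 10 minutes before the agonist, and confirm nearly full occupancy. It also inhibits 5-HT3 at micromolar concentrations. Use the lowest reliably effective agonist dose, including vehicle and each drug alone. Pilot the blocker dose first, since impairment by itself can masquerade as reversal.

If the benefit survives verified blockade, or neither blocker is practical, compare α7 knockouts with wild-type littermates. Loss of the benefit supports α7, and persistence points to another target.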